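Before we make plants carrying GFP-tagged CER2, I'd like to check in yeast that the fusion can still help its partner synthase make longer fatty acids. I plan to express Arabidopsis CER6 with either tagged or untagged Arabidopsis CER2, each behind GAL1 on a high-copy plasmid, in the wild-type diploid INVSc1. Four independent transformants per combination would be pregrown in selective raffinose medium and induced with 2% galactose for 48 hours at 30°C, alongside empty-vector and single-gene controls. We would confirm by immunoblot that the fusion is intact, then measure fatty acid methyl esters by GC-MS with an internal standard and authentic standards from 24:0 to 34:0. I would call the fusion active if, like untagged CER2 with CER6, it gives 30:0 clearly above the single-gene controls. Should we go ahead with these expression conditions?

Wild-type yeast already makes the starting material your assay needs. Its own elongase runs to 26:0, and CER6 can use the host's reductases and dehydratase to extend that mainly to 28:0, with CER2 carrying it on to 30:0. Because yeast makes very little 30:0 itself, the native pathway supplies substrate without much background, and your CER6-only control accounts for whatever the synthase manages unaided.

Some of the 26:0 will be drawn into ceramides before CER6 can use it, but that competition is the same with either form of CER2. The new 30:0 could remain as acyl-CoA, enter storage lipids, or end up in sphingolipids, where some may be hydroxylated and so run as a different peak. The usual acid methanolysis of whole cells releases both ester-linked and amide-linked chains, and I see no reason for the tag to change the share that gets hydroxylated. Nor would I expect much loss through further elongation, since this pair largely stops at thirty carbons, and your standards reach 34:0 anyway.

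The induction looks sound too. INVSc1 responds well to galactose, and raffinose pregrowth avoids glucose repression. The cells will consume the inducer, so expression may tail off before 48 hours, but you are measuring accumulated saturated fatty acid, which should largely persist. Plasmid copy number will vary, which four transformants should cover for a yes-or-no call. If 30°C were unsuitable for the plant proteins, the untagged pair would fail as well, so you would not wrongly blame the tag.

The most plausible false positive is cleavage of the fusion, releasing free CER2 that does the work, and your immunoblot already addresses that. High expression could mask a modest loss of efficiency, but you are asking only whether the fusion can still assist CER6, and your criterion matches that claim.

I am fairly confident this will give you a clear answer, so go ahead with these expression conditions.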